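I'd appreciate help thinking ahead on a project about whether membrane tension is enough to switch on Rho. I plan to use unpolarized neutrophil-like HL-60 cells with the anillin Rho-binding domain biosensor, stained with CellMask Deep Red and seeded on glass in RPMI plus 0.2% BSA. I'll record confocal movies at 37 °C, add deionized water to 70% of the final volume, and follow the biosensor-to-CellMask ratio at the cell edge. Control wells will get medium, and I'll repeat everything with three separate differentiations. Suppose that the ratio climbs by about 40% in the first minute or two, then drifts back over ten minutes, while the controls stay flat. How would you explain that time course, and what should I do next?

If your conclusion proved wrong despite flat controls, the culprit would be swelling, which adding medium never reproduces. Unfolding membrane wrinkles could lower CellMask per pixel and inflate the ratio. That would require roughly a 30% fall relative to the biosensor, but swelling also dilutes the biosensor, partly offsetting the effect. Some contribution is plausible, though I doubt it explains everything. Check that the biosensor's edge-to-cytoplasm ratio also rises.

Swelling also remodels the actin cortex, which might activate Rho independently of tension. To mislead you, that would have to drive most of the early rise. However, dropping to roughly 90 mOsm loads the membrane quickly, and cortex rebuilding is largely downstream of Rho, so it more plausibly shapes the recovery. Timing alone cannot exclude it.

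The likeliest explanation is that rising tension transiently activates Rho, which subsides as regulatory volume decrease and membrane adaptation relieve the load and GAPs switch it off. Next, track cell volume and repeat the shock in latrunculin, where a preserved rise would rule out cortex rebuilding. Use C3 transferase to confirm Rho dependence. Before claiming sufficiency, raise tension without diluting the cytoplasm, for example by micropipette aspiration.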